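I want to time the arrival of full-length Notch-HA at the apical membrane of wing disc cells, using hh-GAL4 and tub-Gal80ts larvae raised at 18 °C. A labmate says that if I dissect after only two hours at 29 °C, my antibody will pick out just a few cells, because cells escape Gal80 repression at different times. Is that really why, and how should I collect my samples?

That explanation is possible but unproven; most cells might instead express too weakly to see. The schedule follows without it. Warming permits synthesis, and new Notch enters the endoplasmic reticulum (ER) first. Overnight warming therefore mixes old and new protein, whereas two hours leaves separate cells with Notch still in perinuclear ER puncta. That gives you a starting position from which to time movement.

Confirm that unshifted discs are blank and that unchased signal overlaps Calnexin, imaging the full cell height. Then return pulsed larvae to 18 °C and fix at 0, 1, 2 and 4 hours, expecting apical coverage at about two.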